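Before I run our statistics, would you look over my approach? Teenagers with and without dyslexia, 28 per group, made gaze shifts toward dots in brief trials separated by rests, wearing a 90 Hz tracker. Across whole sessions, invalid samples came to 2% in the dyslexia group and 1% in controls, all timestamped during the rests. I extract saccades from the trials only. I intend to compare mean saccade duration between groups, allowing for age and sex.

All your invalid samples fall in the rests, which means that loss over the analyzed period is zero for everyone. Your intended model is appropriate.

Had those gaps occurred during trials, they could have broken up saccades more often in the dyslexia group and lowered its measured durations. You would then need to report a fit including percent invalid samples as a continuous predictor, even at these low levels and whatever caused the imbalance. Gaps during rests cannot shorten a saccade recorded within a trial, so the session percentages have nothing to correct.

Use the same saccade detection settings for all participants, and calculate one mean duration per teenager. Fit `mean_duration ~ group + age + sex` by ordinary regression, then look over the residuals for outliers and uneven variance. Report the group coefficient in milliseconds with its 95% confidence interval. In your methods, state that the analyzed trials contained no invalid samples, so that readers know both groups' saccades were recorded without interruption.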